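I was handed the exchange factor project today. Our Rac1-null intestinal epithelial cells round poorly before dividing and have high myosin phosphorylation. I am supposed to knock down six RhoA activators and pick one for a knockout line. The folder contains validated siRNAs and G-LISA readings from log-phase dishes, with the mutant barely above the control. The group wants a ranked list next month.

What would I rank them on? I need an excess of RhoA activity for a knockdown to correct, and these readings hardly show one. But log-phase dishes mix every stage of the cycle, and Rac1 loss can raise RhoA only in G2. Screening those dishes could favor whichever activator maintains baseline activity and miss the one behind the rounding defect.

So I will locate the excess first. Both genotypes get an asynchronous dish, a double thymidine dish for G1/S, and a G2 dish held in about 9 µM RO-3306 for 16–20 hours. I will verify enrichment by DNA content and lyse before release, so neither line runs ahead into mitosis. I need three independent runs, comparing genotypes within each condition. The G2 pattern has narrow support, and our cells may differ.

If G2 shows the gap, I will screen there, including GEF-H1, and check that each knockdown still arrests properly. My top candidate should bring RhoA and phospho-myosin back toward control levels and also restore rounding in unsynchronized divisions.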